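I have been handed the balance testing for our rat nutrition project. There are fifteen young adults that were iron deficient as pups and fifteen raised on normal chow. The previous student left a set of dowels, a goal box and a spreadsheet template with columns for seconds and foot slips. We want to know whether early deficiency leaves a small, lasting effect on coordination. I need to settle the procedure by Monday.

What would a slightly wobbly rat do on a dowel? It might lie low, wrap its legs around and haul itself over in a perfectly ordinary time. It might even slip less that way. This template would call it healthy, so my most important addition is a column for how it crossed.

I'll fix the categories now. Stepping on top with the belly clear is a walk. Dragging the belly or clasping the sides is a crawl. Falling, jumping or needing rescue is a fail. Someone else can code the files so that I score without knowing the diet.

The mouse sizes of 12, 10, 8 and 6 mm won't suit rats. I'll try controls first and pick four dowels running from comfortable to difficult. I need all four, since the groups could separate only on the middle pair or only on the thinnest. After two days of training, I'll film three runs per dowel, thickest first, from an angle that shows the belly and hind feet.

Each rat gets a walking score of walks over attempts, with fails left in. The rat is my unit, so I'll ask whether it walked at least two of three and compare diets with Fisher's exact test on each dowel. Four tests make my cutoff 0.0125.

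Only then will I interpret seconds and hindlimb slips, taken over the central 70 cm and split by style. Keeping just the walks could discard the very rats I'm looking for.

Early diet could alter size and strength, so I need weights and a wire hang before blaming coordination. I'll follow up on a horizontal ladder for short steps, limb coupling and irregularity, using CV2, the average of 2|b − a|/(a + b) across neighbouring step times a and b.

The evidence for this masking rests on one mouse line, and labs get different results. I'll check it here by comparing crawl and walk times within each dowel. A negative conclusion will need similar styles, fails, slips and times on dowels that really test the animals.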